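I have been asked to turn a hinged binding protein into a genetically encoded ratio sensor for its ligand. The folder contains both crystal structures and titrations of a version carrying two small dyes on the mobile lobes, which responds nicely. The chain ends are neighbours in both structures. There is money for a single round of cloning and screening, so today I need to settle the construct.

Copying the dye positions is tempting, but a site that tolerates a dye may not accept a whole fluorescent protein. Nor should I dismiss those stationary ends. FRET depends on orientation too, which probably explains why such fusions can work. I'll build donor–linker–intact protein–linker–acceptor and cross five donors with five acceptors, including native and circularly permuted forms. From those 25, I'll keep pairs whose emission peaks reproducibly change in opposite directions with ligand. Few direct comparisons support this choice, so loop insertions remain my fallback if the screen is empty.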